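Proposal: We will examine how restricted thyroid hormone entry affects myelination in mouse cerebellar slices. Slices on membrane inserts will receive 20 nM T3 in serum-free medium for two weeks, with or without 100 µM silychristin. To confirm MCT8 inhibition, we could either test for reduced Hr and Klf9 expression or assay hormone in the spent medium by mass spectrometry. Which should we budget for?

Review: The options differ in how many biological steps separate the measurement from the drug's target. Each extra step admits other influences, and after prolonged treatment even the sign of a distant response may be hard to foresee.

Hr and Klf9 are the more distant readout here. In human brain organoids, chronic silychristin plus T3 can increase their counterparts beyond T3 alone, just as inhibiting deiodination does. Since the cause is unknown, I cannot say whether mouse slices will follow. If they do, the first option would tell you that the drug had failed, and you might abandon a real myelination effect or needlessly raise the dose.

Budget for the medium assay, and remove reduced expression as a condition of blockade. Pilot it with vehicle, T3 alone, T3 with silychristin, and T3 with 30 µM iopanoic acid. Include T3 wells with inserts but no slices. Pretreat for 24 hours, match tissue amounts, check cell death, and sample 72 hours after the last complete change.

First establish that T3-only slices remove a measurable fraction of the hormone relative to empty inserts. Effective inhibition should reduce that fraction. Then quantify 3,3′-T2 and 3′-T1. An unchanged T2 / (T2 + T1) would favour an effect on transport, and a markedly higher one an effect on deiodination. Take all cutoffs from the slice pilot itself.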